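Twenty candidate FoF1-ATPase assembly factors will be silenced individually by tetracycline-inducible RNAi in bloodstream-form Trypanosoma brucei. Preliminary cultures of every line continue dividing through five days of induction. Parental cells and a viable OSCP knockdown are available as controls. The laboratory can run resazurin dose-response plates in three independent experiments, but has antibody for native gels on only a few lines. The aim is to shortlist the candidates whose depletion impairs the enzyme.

The primary endpoint will be log[EC50(uninduced)/EC50(induced)] for carboxyatractyloside, with the hit threshold set from parental variation. This drug blocks the ADP/ATP carrier supplying the ATPase and can shift the EC50 tenfold or more in depleted cells. Direct inhibition with oligomycin may give only about twofold, leaving milder defects within noise. The approach is unproven for assembly factors, so we will first compare both drugs on the controls, judging shift against scatter. Hits will proceed to blue native and carrier immunoblots, and negatives will not be considered excluded.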